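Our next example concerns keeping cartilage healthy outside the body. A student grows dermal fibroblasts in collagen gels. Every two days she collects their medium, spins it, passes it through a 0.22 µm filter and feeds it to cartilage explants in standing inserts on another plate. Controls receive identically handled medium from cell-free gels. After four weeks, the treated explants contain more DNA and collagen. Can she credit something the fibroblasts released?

Yes, she can. Think about when we would hesitate. If a fibroblast gel shares a well with its recipient for weeks, cells can turn up in the neighboring insert, even with 0.4 µm membranes, and add their own DNA and collagen. Labs have had mixed results on that, so in a shared well you should check for yourself by testing the recipient for a marker of the source cells.

But look at what travels between these two plates. It is medium that has been spun and filtered. The gel and the cartilage never share a floor or a wall, and the transferred liquid is free of cells. Fibroblasts have no way to reach the explants, however long the experiment runs, so she has no need to label or trace them.

She should do the ordinary analysis. She compares DNA and collagen between treated and control explants, treats independent cartilage donors as her replicates, and reports the differences with confidence intervals. If those differences hold, she concludes that fibroblast-conditioned medium increases both without cell contact. Finding which change in the medium is responsible is her next experiment.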